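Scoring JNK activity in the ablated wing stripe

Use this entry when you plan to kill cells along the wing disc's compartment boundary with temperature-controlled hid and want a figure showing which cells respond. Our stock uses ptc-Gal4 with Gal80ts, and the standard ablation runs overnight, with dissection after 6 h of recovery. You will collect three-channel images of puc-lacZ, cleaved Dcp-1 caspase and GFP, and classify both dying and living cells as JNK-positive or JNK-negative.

1. Add a short pulse with recovery to the standard run. Rear at 18 °C, give 6 h at 30 °C, and dissect after 6 h back at 18 °C. This kills less but labels both dying and living cells, whereas a 16 h pulse with equal recovery labels mainly the living. These times work, though they may not be the best.
2. Fix some discs as the short pulse ends. They show the stage when caspases are on and the reporter has hardly moved. Used alone, they would miss the response.
3. Shift larvae lacking hid in parallel, so that induction is judged against discs with the same temperature history.
4. Locate the stripe by GFP and classify its cells by Dcp-1. Labeled living cells in the stripe also received Hid, so they do not prove a signal from dying ones.
5. Compare the schedules before calling dying cells JNK-negative. Where they agree, retain the standard run and claim only the times examined. Where they disagree, collect a time course and put the schedule on every panel.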